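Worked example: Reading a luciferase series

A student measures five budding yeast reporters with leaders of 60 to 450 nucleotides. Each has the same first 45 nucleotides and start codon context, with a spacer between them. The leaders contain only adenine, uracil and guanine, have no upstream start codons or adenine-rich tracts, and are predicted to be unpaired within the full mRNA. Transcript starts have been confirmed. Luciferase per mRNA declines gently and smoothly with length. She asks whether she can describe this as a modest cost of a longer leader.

She can. A length series misleads when something else that affects initiation changes along with length. In particular, designing against base pairing can enrich short cytosine-rich motifs reported to repress yeast translation. They accumulate in longer leaders and can make the apparent cost several times too large, especially if trimming also changes the cap end.

These leaders contain no cytosine, so those motifs cannot occur, and their cap ends are identical. The ordinary analysis applies, with no redesign.

For each culture, divide background-corrected luciferase activity by reporter mRNA. Express the result relative to the mean for the shortest leader, and plot it against length. Report the ratio between the longest and shortest leaders, with a confidence interval based on independent transformants.

A gentle decline fits the rough expectation of losing half between 50 and 500 nucleotides, although that figure rests on a single reporter under normal growth. It suggests that scanning is not rate limiting in her conditions. It does not tell her whether ribosomes scan by diffusion or are driven by a motor.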